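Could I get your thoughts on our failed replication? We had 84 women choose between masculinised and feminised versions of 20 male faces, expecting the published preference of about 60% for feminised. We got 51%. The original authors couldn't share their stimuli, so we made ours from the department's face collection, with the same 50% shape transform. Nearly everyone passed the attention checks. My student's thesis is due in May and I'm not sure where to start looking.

I'd look at the stimuli first. A 50% transform is relative to the difference between the male and female averages, so yours could be much weaker than theirs. In order of likelihood:

1. Your averages may differ too little, or in idiosyncratic ways. Ask ten people to pick the more masculine face in each pair. If accuracy is much below 80 to 90%, rebuild with around 30 or more neutral, age-matched faces per sex, checking landmarks and warping artefacts. The Face Research Lab London Set is a good open alternative.

2. Opposing preferences may be cancelling out. Plot results by face and by woman, then fit a mixed logistic model with random intercepts for both. Large differences between faces point to your collection. Check that hair masking and question wording match the original too.

3. Scoring may be wrong. Ignoring left/right counterbalancing produces about 50% whatever people choose. Trace a few trials by hand today, since it only takes minutes.

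If the manipulation check fails, there is a good case for rerunning online with new stimuli. If everything passes, believe your result, as masculinity preferences vary considerably between studies. Report whether the model's confidence interval excludes 60%, and have your student start writing now. A null result with validated stimuli makes a perfectly good thesis.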